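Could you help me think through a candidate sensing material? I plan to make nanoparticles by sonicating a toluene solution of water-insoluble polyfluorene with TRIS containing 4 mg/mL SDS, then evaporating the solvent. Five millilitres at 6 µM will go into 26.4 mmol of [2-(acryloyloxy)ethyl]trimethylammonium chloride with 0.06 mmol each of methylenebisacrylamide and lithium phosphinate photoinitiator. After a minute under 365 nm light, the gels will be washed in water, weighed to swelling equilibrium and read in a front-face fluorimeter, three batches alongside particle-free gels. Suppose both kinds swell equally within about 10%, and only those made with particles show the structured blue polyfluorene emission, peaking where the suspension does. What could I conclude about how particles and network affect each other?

The ingredient I would look at hardest is the SDS. It stabilises your particles by negative charge, and you are adding them to roughly 2.5 M cationic monomer, which will screen that charge and pair with dodecyl sulfate. Some clustering before the gel sets is quite plausible. The spectrum would hardly reveal it, because the chains are already packed inside each particle and their emission mostly reflects that internal packing. This limits claims about dispersion, but not about preserved emission. As for the network, 20 mg of SDS is about 0.07 mmol, or one anion per 380 cationic units, far too little to collapse it. The TRIS should wash out.

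The lamp also does more than start polymerisation. Polyfluorene absorbs at 365 nm, so it could shade the initiator, and light, oxygen and radicals could create green-emitting fluorenone defects. However, you have roughly 6 mM initiator against micromolar polyfluorene, and substantial undercuring should change the swelling of such a lightly crosslinked gel. Energy migrates efficiently to fluorenone, so structured blue emission without a new green band would argue against appreciable oxidation during that minute.

You could conclude that the two are compatible at this loading. Polyfluorene is retained through curing and washing, it does not change equilibrium swelling beyond about 10%, and the network leaves its emitting state essentially unchanged. That is what I would expect for a small amount of compact hydrophobic particles in a gel whose swelling is driven by its own counterions. It would not establish that the particles remain separate, keep their full brightness or are free of electrostatic attachment to the network. Cure promptly after mixing, give the blank gels the same TRIS and SDS, and check for clusters by confocal microscopy if your sensor will depend on accessible particle surface.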